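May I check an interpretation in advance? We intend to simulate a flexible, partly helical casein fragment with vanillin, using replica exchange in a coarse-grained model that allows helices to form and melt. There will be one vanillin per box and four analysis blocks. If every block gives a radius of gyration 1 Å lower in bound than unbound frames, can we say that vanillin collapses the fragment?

Agreement among blocks shows stability, but all four would define their control by what escaped binding. A selective partner can skew that leftover set in every block alike. Should vanillin favour compact fragments, your unbound set may be too extended, and the collapse illusory.

Atomistic simulations of a disordered protein can show an unbound excess of just that size while appearing converged, probably for this reason. Your model may sample better, so treat it as a suspicion.

Claim only a bound–unbound difference until you've simulated the fragment alone with matching parameters, box, ladder and length. Collapse requires the bound value to fall below that reference by more than the combined error. If it doesn't, still compare the joint distributions of size and helicity, because compact helical states can accumulate without any change in the mean.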